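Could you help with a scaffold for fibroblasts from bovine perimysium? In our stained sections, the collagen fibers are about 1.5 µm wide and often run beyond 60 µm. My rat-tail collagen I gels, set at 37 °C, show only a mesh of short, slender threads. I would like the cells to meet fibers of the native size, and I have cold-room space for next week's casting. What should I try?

Crowd the collagen with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy, roughly 200 mg/mL. This produces long, thick bundles that gelling at 4 °C is unlikely to match. Mix neutralized 2.25 mg/mL collagen equally with 400 mg/mL PEG in PBS, incubate for an hour at 37 °C, and wash twice with PBS. Keep to 8 kDa, since larger PEG at equal occupancy gives shorter, thinner fibers, possibly through higher viscosity. Omitting PEG gives the finest. The evidence is narrow, so pilot neighboring concentrations against your sections.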